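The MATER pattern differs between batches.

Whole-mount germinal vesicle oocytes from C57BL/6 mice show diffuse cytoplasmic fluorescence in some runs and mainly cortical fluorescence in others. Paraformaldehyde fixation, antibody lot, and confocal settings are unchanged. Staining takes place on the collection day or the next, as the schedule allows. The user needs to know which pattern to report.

The likely cause is delay. A night in either buffer or primary antibody can leave lattice proteins falsely concentrated at the cortex. Do not try to fill the center with longer staining or more Triton. Instead, fix, permeabilize, and wash fresh cells without pausing, give one hour of primary at room temperature, and complete the run that day. This behavior is not seen in every laboratory, so verify it by dividing one collection between immediate and next-day staining. Cortical contrast that grows with delay is artifactual, in which case report the promptly stained pattern.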